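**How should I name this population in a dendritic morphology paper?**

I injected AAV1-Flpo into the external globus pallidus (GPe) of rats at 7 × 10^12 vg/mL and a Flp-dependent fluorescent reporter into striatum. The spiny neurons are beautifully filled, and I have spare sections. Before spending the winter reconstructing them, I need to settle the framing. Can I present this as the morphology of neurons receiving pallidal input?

**Best answer**

GPe terminals strongly favor striatal matrix, whereas neurons projecting to GPe populate matrix and striosomes equally. Since AAV1 also moves retrogradely, your framing depends on which pattern your cells follow. Stain spare sections for mu-opioid receptor and calculate matrix/(matrix + striosome) from equal, adjacent areas. Compare with labeled GPe boutons and with rats given FluoroGold in GPe. A strong shift toward the boutons justifies "putative GPe recipients." Your protocol appears to label mainly these, despite the massive reverse projection, but results vary between labs, so check before reconstructing.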